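When you compare human donors' B-cell responses to IL-13, strong early STAT6 phosphorylation (pSTAT6) does not guarantee a later response. Cells from an occasional donor show high pSTAT6 yet fail to induce CD23 the next day, although the evidence in primary cells is thin. A ranking on pSTAT6 alone would count such donors as strong responders.

**Why the readouts can disagree**

Human cells naturally make a truncated IL-13Rα1 splice isoform. Expressed alone in a T-cell line, it gives nearly half the normal pSTAT6 but barely induces the target gene IL4R. In cell lines it also suppresses later responses through the full-length receptor. In a B-cell line engineered to carry both, more truncated receptor means less CD23 despite similar early pSTAT6.

In donors' B cells, the isoform's mRNA varies widely, and a higher truncated-to-full-length ratio goes with weaker CD23 induction. The mismatch turns up among the highest expressers, but very low expressers have high pSTAT6 too, so pSTAT6 cannot tell them apart. The isoform is a possible explanation for discordant donors, though other differences, such as survival after thawing, aren't excluded.

**What to do**

Measure both readouts before letting one stand in for the other. This procedure is workable:

1. Isolate B cells from thawed PBMCs by negative selection, and culture them with and without IL-13; 20 ng/mL works.
2. Measure pSTAT6 in an aliquot at 30 minutes.
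3. After one day, stain for viability, CD19 and CD23.
4. Subtract the CD23-positive percentage in the time-matched untreated culture from that in the treated culture. Fresh cells are the wrong baseline, because their CD23 varies widely and falls quickly without stimulation.
5. Plot CD23 induction against pSTAT6, and check that any disagreement repeats in viable cells.

Not every downstream readout will do. In a B-cell line, the truncated receptor induces about a third of IL-13 target genes normally. IL-13 alone does not induce germline IgE transcription in primary B cells under these conditions.

**Limits**

The isoform also reduces later IL-4 responses in a B-cell line. The mismatch isn't established for IL-4 in primary B cells, or in allergic donors, so check there too. CD23 induction itself isn't established as a stable donor ranking or a predictor of allergy.

**The decision**

If the readouts agree, pSTAT6 is a fair proxy for CD23 induction in those donors, though checking only a subset can miss uncommon mismatches. If they repeatably disagree, use the one closest to your question: pSTAT6 for early signaling, or CD23 induction for the later response.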